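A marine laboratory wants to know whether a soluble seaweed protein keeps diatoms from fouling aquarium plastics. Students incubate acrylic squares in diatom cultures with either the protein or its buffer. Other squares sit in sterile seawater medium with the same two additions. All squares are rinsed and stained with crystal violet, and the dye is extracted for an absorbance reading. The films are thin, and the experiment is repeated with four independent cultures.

Question 1. Most people would first subtract the sterile protein squares from the protein-treated diatom squares. Why might that mislead?

Answer. It assumes that the protein contributes equal staining whether or not cells are present. Protein can cause more staining under sterile conditions, sometimes more than the whole signal from a thin film. The subtraction then removes too much and makes the protein look like an antifouling agent. Cells might degrade the protein or compete with it for the surface, but those explanations are unconfirmed. Whether the problem affects diatoms on acrylic has to be checked.

Question 2. How should the students analyse their readings?

Answer. They should average replicate squares within each run and plot all four groups uncorrected. If sterile protein squares clearly exceed treated diatom squares, the background cannot be additive, and setting negative corrected values to zero would only hide that. The reverse order does not establish additivity.

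They should then use sterile buffer squares as the blank for both diatom groups and confirm that untreated films stand clearly above it. Next, they should calculate D = treated culture − buffer culture for each run and test it across the four runs. Alongside it, they should report the interference, I = sterile protein − sterile buffer.

Question 3. What can they conclude from D and I?

Answer. If a fraction f of the interference remains when diatoms are present, the real effect is D − fI. Taking f between zero and one puts it between D − I and D, before allowing for sampling error. A clearly negative D supports reduced fouling, since extra dye retention cannot lower a reading. A D near zero means no detectable change in staining, with the interference disclosed. A positive D below I might be protein alone. Counting attached diatoms under a microscope can settle doubtful cases.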